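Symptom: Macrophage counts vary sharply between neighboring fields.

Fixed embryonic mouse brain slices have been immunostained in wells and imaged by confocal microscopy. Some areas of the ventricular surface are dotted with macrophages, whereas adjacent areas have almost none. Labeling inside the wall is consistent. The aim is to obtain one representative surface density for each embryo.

Coat every freshly cut slice with agarose before it enters a staining well. Cells on an uncovered ventricular surface are easily swept away, leaving some areas intact and others nearly empty. Averaging more fields or applying a correction factor will not restore them. Switching to cryosections on slides also loses and relocates cells.

Repeat the preparation with new tissue:

1. Mount an unopened, fixed brain in agarose and make vibratome slices approximately 500 µm thick.
2. Promptly add drops of agarose to each one. Try 2–3% low-melting gel near 37°C.
3. Let it harden beneath a coverslip, then remove the glass.
4. Label CD206 and ZO-1 through the coating, plus Iba1 in animals lacking a reporter.
5. Score attached cells per unit area at depths with uniform staining, avoiding the sliced faces.

Densities should come close to those in life, although the evidence is slim and centers on E13.5. Confirm retention at your own stage by photographing reporter fluorescence on either side of the staining procedure.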